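Dear colleague,

An immunologist would naturally expect mice given human antibody receptors to handle tuberculosis like ordinary mice until antibodies appear. In fact they can have fewer lung bacteria at two weeks, for no known reason, so the customary harvest date may leave little room to show protection.

Fungal geneticists meet something similar. Neurospora normally peppers duplicated DNA with mutations during mating, but one standard partner barely does, probably owing to a defective gene, and drags down the estimated rate. In each field, careful repetition would only measure the stock's oddity more precisely. That brings me to your plan.

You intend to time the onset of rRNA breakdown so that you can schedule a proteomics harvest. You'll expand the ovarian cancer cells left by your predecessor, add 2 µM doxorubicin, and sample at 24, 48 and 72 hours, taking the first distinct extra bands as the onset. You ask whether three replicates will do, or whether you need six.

Either way, they will all descend from one unexamined culture and share its quirks. Like the immunologist, you could fix a harvest date on a false premise, and like the geneticist, you could report an exception as typical. Your cells' quirk may be removable, though, because a known source of distinct bands after doxorubicin is Mycoplasma. Clean cells typically give broad, diffuse fragments. Your rule could therefore time an infection-dependent event in a contaminated stock, and miss the response altogether in a clean one.

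Before settling numbers, run a Mycoplasma PCR on these cultures, and read no mechanism into sharp bands meanwhile. If it is positive, replace the cells, or cure and retest them. Redefine onset as a rise above matched untreated controls in total abnormal area, smear included, divided by the combined 28S and 18S areas. Then pilot your three times in clean cells, and let that variability decide the replication.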